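A day after the enzyme β-galactosidase is injected into a mouse's brain cavities, its activity shows mainly around vessels. Hippocampal neurons stain only at about two days, possibly because travel through tissue is slow. Sampling on the timetable of cultured cells, which stain within hours, makes late delivery look like failed delivery.

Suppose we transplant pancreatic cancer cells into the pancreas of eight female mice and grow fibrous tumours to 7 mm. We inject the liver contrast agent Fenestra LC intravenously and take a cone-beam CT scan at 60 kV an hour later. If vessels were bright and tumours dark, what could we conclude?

Here too, a single observation is timed to suit the fastest destination, and anything that fills gradually will seem empty. Bright vessels would confirm the injection, but the tumours, like the neurons, might still be filling. We could discard a useful agent.

In spontaneous pancreatic tumours of KPC mice, Fenestra LC accumulates despite dense stroma and poor perfusion. By 24 hours some patches rival liver, and contrast remains at six days. The evidence is limited and the mechanism unknown, so uptake in transplants is only a suspicion. Rescan at 24 hours, using liver as the bright reference and kidney as the dim one, then scan excised tumours beside those organs.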